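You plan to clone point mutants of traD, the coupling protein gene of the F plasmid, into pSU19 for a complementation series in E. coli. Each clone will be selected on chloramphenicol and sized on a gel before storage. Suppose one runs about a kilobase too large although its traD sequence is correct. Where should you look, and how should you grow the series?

Look at the backbone. In E. coli, pSU constructs carrying the K136T or K275A versions of the related gene trwB can pick up 1.3 kb of host IS10 upstream of cat at 25–40 µg/ml chloramphenicol. Insert sequencing misses it, and firm selection makes the larger form accumulate. Whether traD mutants do the same is unsettled, so use the trwB precautions as your starting point and check each variant.

1. Use 10 µg/ml chloramphenicol in agar and broth, beginning with the transformation plate.
2. Cut out the insert and run the digest beside the starting DNA. IS10 moves the pSU19 band from 2.3 kb to about 3.5 kb and leaves the insert band in place.
3. Identify any such gain by sequencing upstream of cat.
4. If it is IS10, first try regrowing from an unaffected clone at the low dose.

Screen even the clones that have only seen 10 µg/ml, and store those with a 2.3 kb backbone and no enlarged band.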